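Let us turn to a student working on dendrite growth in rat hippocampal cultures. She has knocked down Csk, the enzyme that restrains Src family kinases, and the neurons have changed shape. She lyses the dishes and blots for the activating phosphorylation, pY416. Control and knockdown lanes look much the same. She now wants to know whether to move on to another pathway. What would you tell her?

She should first look near the plasma membrane, where Csk works, because unaffected kinase deeper inside can mask local activation. Have her tag intact cells with membrane-impermeable biotin, lyse in Triton, save some input, and collect the rest on streptavidin. SDS must stay out of the lysis buffer, since the kinases only ride along on tagged proteins. She then divides pull-down pY416 by input pY416 in each condition. A higher ratio after knockdown, with steady input, supports local activation. The evidence comes from mouse cortex, so she should pilot this in her own cells.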